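A component's contribution is underestimated whenever the assay fails to call on it.

Grey mould, for example, seems hardly to need certain detoxifying genes on detached tomato leaves, although losing them clearly weakens it on attached leaves of other plants. The detached leaves possibly mount a feebler oxidative attack.

In isolated mouse colon, blocking the messenger substance P leaves nerve responses to a quick inflation intact but reduces those to a long, forceful one. The quick stimulus probably releases too little messenger for blockade to matter.

**Worked case**

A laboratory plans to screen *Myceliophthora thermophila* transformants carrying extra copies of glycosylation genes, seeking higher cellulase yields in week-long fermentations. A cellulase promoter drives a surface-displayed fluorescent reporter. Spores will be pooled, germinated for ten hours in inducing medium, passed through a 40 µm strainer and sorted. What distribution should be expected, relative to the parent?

Selection here precedes the workload for which the strains are intended, and extra capacity is invisible while it sits idle. The germling stands where the detached leaf and quick inflation stood. The distributions may well coincide, wrongly suggesting a worthless library.

This is a suspicion borrowed from *Trichoderma reesei*, where glycosylation probably limits output only during heavy secretion. In that species, mycelium induced for about 72 hours on cellulose yields protoplasts that stay fluorescent and allow hypersecretors to be sorted.

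The laboratory should therefore compare germlings with protoplasts harvested once secretion rises strongly, first checking that signal survives digestion. If the suspicion holds, a tail beyond the parent should appear late. Sort that tail into osmotically stabilized medium and confirm yields in flasks.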